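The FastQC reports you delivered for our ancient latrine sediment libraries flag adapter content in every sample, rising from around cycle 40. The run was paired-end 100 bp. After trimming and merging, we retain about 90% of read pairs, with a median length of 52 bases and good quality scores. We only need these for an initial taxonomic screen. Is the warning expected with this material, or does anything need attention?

Yes, the warning is expected, and nothing here needs fixing. Ancient DNA fragments are usually shorter than a 100-base read, so the sequencer runs through the insert into the adapter. A rise from around cycle 40 fits your 52-base median, and retaining 90% of pairs with good quality is a healthy result.

To get on with the screen:

1. Run FastQC on the merged reads to confirm that the adapter signal has gone. A length distribution warning is normal.
2. Keep reads of at least 30 to 35 bases, and remove duplicates and low-complexity sequences to limit spurious hits.
3. Classify them alongside your blanks. KrakenUniq is a good choice because its unique k-mer counts help expose false positives.

For taxa that matter, check coverage evenness and terminal deamination before calling them ancient.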